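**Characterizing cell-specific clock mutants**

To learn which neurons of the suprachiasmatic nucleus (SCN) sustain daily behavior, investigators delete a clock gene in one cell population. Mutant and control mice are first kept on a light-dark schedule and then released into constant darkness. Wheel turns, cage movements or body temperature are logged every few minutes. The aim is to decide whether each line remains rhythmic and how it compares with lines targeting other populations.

The customary approach is to record two weeks of running and analyze the entire record, but this can miss a rhythm that fails gradually. Mice lacking Bmal1 in vasopressin neurons usually stay weakly rhythmic in home cages. On wheels they initially show split, long-period activity, and most become arrhythmic after 10–20 days. Wheels should therefore not be presumed to reinforce a weak clock. Although period changes in robust mutants agree across assays, persistence may not.

The first three steps matter most.

1. **Match the conditions.** Base predictions and comparisons on the same assay and time in darkness. Otherwise, procedural differences can masquerade as differences between cell types.
2. **Record for about four weeks.** This leaves time to observe a late loss.
3. **Score equal early and late windows.** Apply chi-square periodograms to each animal, for example on days 1–10 and 19–28. Early cycles alone can make a whole record significant.
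4. **Validate the scores.** Locate the loss on actograms and report the fraction rhythmic per window. Controls should pass equally short windows, and mutants must run enough to be scored.
5. **Add motion or temperature.** Ideally, include a parallel group without wheels. Loss in running alone suggests an output defect. Loss across readouts only with wheels implicates wheel access, and loss in both groups implicates time in darkness.
6. **Examine the clock separately.** Arrhythmic behavior does not prove that the SCN has stopped. Analyze slice PER2::LUC rhythms cycle by cycle, separating shell from core, because changes may be local and transient. Check disagreements with cell-specific fiber photometry. Subtract a 24-hour moving average, smooth, place peaks midway between upward and downward zero crossings, and take peak intervals as periods.

The evidence is limited, differs among laboratories, and does not establish that wheels cause the loss. Use the parallel groups to test whether the pattern holds locally.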